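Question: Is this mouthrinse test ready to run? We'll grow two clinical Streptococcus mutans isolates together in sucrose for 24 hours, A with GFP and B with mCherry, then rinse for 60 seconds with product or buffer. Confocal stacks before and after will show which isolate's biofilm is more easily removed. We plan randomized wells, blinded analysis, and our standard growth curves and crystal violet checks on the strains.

Best answer: Your two competitors differ in ancestry and also in what you've added to track them. In any such comparison, a side effect of tracking is folded into the result, and neither blinding nor randomizing wells separates it out.

Here the possible side effect is on structure, which can affect removal. If B's construct gathers it into aggregates, those might shelter cells from the rinse or come away in chunks. I can't predict which, but you would call B unusually tenacious or fragile on the basis of a biofilm its parent never makes. The buffer wells carry the same construct, so they won't expose the mistake.

So it isn't ready yet. An mCherry construct can cause aggregation in one clinical S. mutans isolate and no visible change in another. Support for this is sparse and the mechanism is unknown, but growth curves and crystal violet cannot establish that your labels are neutral.

Add A-mCherry and B-GFP. Grow the four labeled strains and two parents individually in at least three independent experiments, counterstain them alike in a separate channel, and image five or more sites each. Exclude strains whose form, coverage, aggregate size or thickness consistently differs from the parent's by more than replicates vary. If only B-mCherry fails, run the rinse test with A-mCherry and B-GFP.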